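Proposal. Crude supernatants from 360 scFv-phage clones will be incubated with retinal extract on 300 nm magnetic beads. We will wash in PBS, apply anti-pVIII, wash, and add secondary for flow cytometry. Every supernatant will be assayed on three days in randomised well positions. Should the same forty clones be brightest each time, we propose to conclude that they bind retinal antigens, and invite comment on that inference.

Review. Chance and plate position are the customary doubts, and three randomised runs deal with them adequately.

Repetition cannot, however, expose a bias that travels with the sample. An unusually concentrated preparation deposits more material nonspecifically every time it is tested, giving an error as reproducible as a real effect. Each supernatant here brings its own unknown titre to all three runs, and in this washing scheme 10^10 phage/mL gives high background without any scFv. Some of the forty could be consistently bright only because they are consistently plentiful.

The ranking should mean more if anti-pVIII goes in while the free phage are still there. Although their competition for antibody looks like a defect, it is probably why this order can give lower, less titre-dependent background, and it leaves binders detectable.

I would spend one of the three days comparing the two orders on phage lacking scFv, from 10^8 to 10^10/mL, as the evidence for the change is limited. If it is borne out, add the primary directly at 1 µg/mL for an hour, and only then spin and wash once. Take clones at twice the control average or above as provisional, and titre, sequence and test them on retinal sections before calling them binders.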